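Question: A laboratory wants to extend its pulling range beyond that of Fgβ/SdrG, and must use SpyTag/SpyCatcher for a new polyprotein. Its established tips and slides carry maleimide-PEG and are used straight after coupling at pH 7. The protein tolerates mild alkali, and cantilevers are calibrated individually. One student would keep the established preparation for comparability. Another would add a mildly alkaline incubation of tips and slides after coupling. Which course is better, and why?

Model answer: Keeping a preparation constant does not keep its condition constant if the pattern of use changes. A link that is reinforced by survivable loads becomes stronger during a cyclic experiment. In a one-shot experiment it has only its starting strength, unless the reinforcement is supplied beforehand.

The established anchors probably owe their reputation to cyclic use with SdrG. The first student would use them in one-shot fashion, and would probably shrink the range that the laboratory hopes to extend.

Covalent pickup on untreated maleimide anchors should be expected to peak below the roughly 2 nN available reversibly. The probable cause is that repeated tension promotes hydrolysis of the succinimide ring, producing a stronger adduct, whereas a covalent tether ruptures while its rings are still closed. The second course is better because alkali can open those rings in advance. Both tip and slide must be treated, since one untreated end can limit the tether.

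The benefit is unproven, and may not take the range past 2 nN. The students should compare treated and untreated anchors on the same construct, confirm normal fingerprints, and use medians and upper percentiles at matched loading rates. Higher forces would implicate the closed ring. No change would suggest incomplete hydrolysis or another weak link.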